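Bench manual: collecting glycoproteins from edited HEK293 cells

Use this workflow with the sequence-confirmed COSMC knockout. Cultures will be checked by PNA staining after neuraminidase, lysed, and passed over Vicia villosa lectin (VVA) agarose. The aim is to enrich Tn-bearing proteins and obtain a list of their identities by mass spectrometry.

1. Expand the existing clone without further editing. COSMC2 sustains slight PNA staining in these cells, which matters when an experiment requires Core 1 to be absent. This workflow only collects proteins carrying Tn, and a trace of Core 1 does not prevent their capture.
2. Run the routine PNA check beside wild type. A uniformly dim culture is acceptable. Reclone if a few cells are fully bright, since residual activity would not produce that intensity and unedited cells are the likely source.
3. Prepare a cleared lysate in a lectin-compatible buffer with protease inhibitors, so that the proteins stay intact and debris does not clog the resin.
4. Load the VVA agarose, wash, and elute with free GalNAc. The lectin holds Tn, and the free sugar competes it off. Process plain agarose in parallel to reveal proteins that stick to the beads.
5. Record Core 1 as "strongly reduced," which describes this knockout accurately, and submit the eluates for protein identification.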